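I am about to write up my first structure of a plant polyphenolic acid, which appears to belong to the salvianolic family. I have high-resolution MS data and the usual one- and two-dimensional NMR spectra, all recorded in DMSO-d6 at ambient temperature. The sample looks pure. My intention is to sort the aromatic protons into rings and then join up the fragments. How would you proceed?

Establish that you can see all the protons before you sort them. These acids can lose an aromatic or oxymethine signal to broadening while everything else looks excellent, and you would then draw a substituent where a hydrogen belongs. Your carbon and HSQC spectra can have the same gaps.

Subtract the observed C–H and the exchangeable hydrogens from the hydrogens in your formula, without assuming that any remainder is hydroxyl. If your assignments already satisfy the formula, carry on as intended.

Otherwise, the key step is to spike your sample with a few microlitres of D2O and count again. Exchangeable signals will fade, but what matters is whether anything grows out of the baseline. Add such peaks to your tally. Where carbons or cross-peaks remain absent, repeat HSQC and HMBC with the sample warmed, trying 328 K first. Methanol-d4 and acetone-d6 are fallback solvents.

Decide ring substitution after that, and join the fragments by HMBC, with NOESY for ethers lacking correlations. The evidence for this recovery is narrow, so compare your own spectra before and after the addition.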